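When does a T cell marker report something else? CD4 does in rat spleen, where most marginal zone B cells carry it, although their mouse counterparts do not. Counts based on CD4 alone then run high. A signal thought exclusive to one lineage can come from others in unfamiliar material.

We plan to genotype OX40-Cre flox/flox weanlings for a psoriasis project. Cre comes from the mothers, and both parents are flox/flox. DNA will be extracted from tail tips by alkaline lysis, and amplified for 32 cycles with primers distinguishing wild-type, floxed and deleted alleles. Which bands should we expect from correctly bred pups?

This assay pools many cell types, so any that share the supposedly exclusive activity will add to its signal. Cre is our CD4, and keratinocytes are our B cells. Anyone expecting only a trace of deletion from T cells might mistake a strong band for inherited deletion and cull good mice.

OX40-Cre recombines extensively in healthy epidermis and hair follicles, from which the following pattern is inferred.

1. Expect a substantial deleted band, a floxed band from dermis and cartilage, and no wild-type band. Keep these pups.
2. Test for inherited deletion in sorted B cells and Cre-negative littermates.
3. Treat the mice as combined T cell and keratinocyte knockouts. For the psoriasis experiments, transfer their marrow or purified T cells into Cre-negative hosts.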